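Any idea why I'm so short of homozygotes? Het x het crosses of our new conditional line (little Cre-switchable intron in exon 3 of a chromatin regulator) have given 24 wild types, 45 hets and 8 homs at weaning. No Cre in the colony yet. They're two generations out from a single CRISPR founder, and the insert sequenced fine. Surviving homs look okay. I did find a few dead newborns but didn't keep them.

Your allele is probably hypomorphic, killing some homozygotes around birth. Littermate numbers predict about 23, so chance is unlikely (p is about 0.01). In order, I'd consider these causes:

1. The intron impairs expression. Compare homozygotes and wild types by western and RT-PCR from exons 2 to 4, sequencing any extra bands. Its donor can splice straight to exon 4, dropping the rest of exon 3. Only some alleles do this, so check by qPCR across the normal exon 3 to 4 junction, as distant assays can miss it. Substantial loss usually means moving the insertion.
2. A linked CRISPR mutation came from the founder. If expression is normal, check for nearby damage and extra donor copies, then backcross or use another founder.
3. Genotyping miscalls homozygotes. This is less likely without excess hets, but retyping with independent primers is cheap.

Check cages at birth and freeze dead pups for genotyping. Collect E18.5 litters for the expression tests too, since survivors may be the mildest cases.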